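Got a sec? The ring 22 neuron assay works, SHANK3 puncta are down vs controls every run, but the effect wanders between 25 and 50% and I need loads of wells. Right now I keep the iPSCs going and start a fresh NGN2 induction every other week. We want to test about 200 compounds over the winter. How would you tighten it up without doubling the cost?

I'd switch to one large, frozen batch of neurons per line, since separate inductions are probably your main source of wander. Rings can also be lost or rearranged with passaging, which could shift SHANK3 dosage.

- Confirm that early passage iPSCs retain the ring, and run a SNP array on the harvest you induce, since karyotyping can miss new losses or gains.
- Induce patient and control together, and freeze around day 4. Bank 30% extra and test a thaw first.
- Fix the density, assay day and reagent lots, including any astrocytes. Skip edge wells.
- Measure puncta per MAP2 dendrite length, normalized to patient and control vehicle wells on each plate. Extra fields are cheaper than extra wells.
- Screen at one concentration on duplicate plates, then retest the best 20 with dose responses in an independent batch.

Pilot two plates to set replication. If neurons thaw poorly, induce each run from identical banked iPSC vials, which still saves on continuous culture.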